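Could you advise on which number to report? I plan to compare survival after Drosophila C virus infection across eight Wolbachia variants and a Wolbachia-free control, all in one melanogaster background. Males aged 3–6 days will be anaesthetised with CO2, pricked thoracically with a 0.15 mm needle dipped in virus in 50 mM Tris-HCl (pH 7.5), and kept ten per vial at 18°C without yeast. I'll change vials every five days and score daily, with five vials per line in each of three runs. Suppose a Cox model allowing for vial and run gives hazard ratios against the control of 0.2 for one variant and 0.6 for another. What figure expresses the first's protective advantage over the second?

Both hazard ratios share the same reference, so the control hazard cancels when you divide one by the other. That gives 0.2/0.6, or about 0.33. The shared genetic background and the allowance for vial and run make this a sensible comparison between the variants.

The main thing that could make a single ratio misleading is a departure from proportional hazards. Wolbachia can delay death, so the gap between lines may change as the infection proceeds. However, the curves would need to cross, or the effect be confined to a short period, before the summary became seriously misleading. Modest drift just makes it an average over your follow-up, and nothing you describe suggests worse. The survival curves and Schoenfeld residuals for these two lines will show whether that needs a mention.

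Deaths unrelated to the virus could also pull the ratio towards one, because they would affect both lines. They would have to account for a substantial share of the deaths, though. Young males at 18°C normally survive well over such an assay, and deaths from a fine needle wound tend to be few and to occur in the first day or so, when they are easy to recognise. I wouldn't expect this to alter your comparison.

I would report a hazard ratio of 0.33 for the first variant relative to the second. Among flies still alive at a given time, those carrying the first die at one third the rate, which is a 67% lower hazard, or threefold greater protection on the hazard scale. Get the confidence interval by refitting with the second variant as the reference, or from the direct contrast of the coefficients, which accounts for their covariance through the shared control. State the follow-up period, and avoid wording that implies the flies live three times as long.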